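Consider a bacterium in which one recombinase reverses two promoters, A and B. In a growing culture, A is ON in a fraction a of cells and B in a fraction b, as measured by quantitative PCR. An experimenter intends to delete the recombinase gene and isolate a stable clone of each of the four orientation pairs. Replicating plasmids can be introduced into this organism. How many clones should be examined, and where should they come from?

The usual calculation treats each deletion colony as a fresh draw, although relatives can inherit one frozen state.

If the promoters are independent, ON/ON has frequency p = ab, and the other pairs follow similarly. Then n independent clones all miss a pair with probability (1 − p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1 − p), about 30 at 10% and 600 at 0.5%. If all colonies descend from one locked founder, however, the effective n is one.

In Bacteroides fragilis YCH46, deleting BF2766 can return a single pair despite one nearly balanced promoter, with common descent the suspected explanation. Since your organism could do the same, first type a few mutants from several independently built lineages.

For missing pairs, try creating new draws. Supply the recombinase on a nonintegrating plasmid, confirm flipping, and passage separate cultures without selection. This gives all four in YCH46, without being a proven improvement on other methods. Type about 30 plasmid-free clones, and size any further screen using a and b remeasured in those cultures. Keep clones that lack the gene and remain fixed after restreaking and passage.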